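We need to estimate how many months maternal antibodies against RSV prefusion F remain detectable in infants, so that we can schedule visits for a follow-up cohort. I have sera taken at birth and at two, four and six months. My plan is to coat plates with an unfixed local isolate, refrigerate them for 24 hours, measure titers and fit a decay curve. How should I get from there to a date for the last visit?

Change the coating before fitting anything. Many RSV isolates are less stable at 4 °C than at 20 °C, and a day's refrigeration can remove much of their prefusion F while total F stays normal. Antibodies could then seem to vanish early, putting your last visit too soon. Unless your isolate has proven cold tolerance, coat in PBS for one to two hours at 20 °C and assay immediately. Those timings are provisional, so confirm that AM22 binding holds up relative to palivizumab, compared with fresh virus. Then fit log titer against age and find where it crosses your detection limit.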